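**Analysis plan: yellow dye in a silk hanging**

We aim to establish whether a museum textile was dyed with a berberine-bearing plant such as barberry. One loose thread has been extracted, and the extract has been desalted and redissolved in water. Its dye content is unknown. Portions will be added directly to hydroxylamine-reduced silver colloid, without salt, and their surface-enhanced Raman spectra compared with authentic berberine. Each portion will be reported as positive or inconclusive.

We will test tenfold serial dilutions in fresh colloid at equal mixture age, since the strongest extract may give a poor spectrum. Berberine controls the aggregation, so its signal peaks near 1 µM, drops severalfold at 10-100 µM and vanishes at 0.1 µM. We will refine around the dilution with the strongest extinction band near 700 nm and confirm it by Raman band area. Neither visible aggregation nor calculated monolayer coverage identifies this optimum. Because textile components could shift or remove it, we will also test berberine spiked into an undyed silk extract.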